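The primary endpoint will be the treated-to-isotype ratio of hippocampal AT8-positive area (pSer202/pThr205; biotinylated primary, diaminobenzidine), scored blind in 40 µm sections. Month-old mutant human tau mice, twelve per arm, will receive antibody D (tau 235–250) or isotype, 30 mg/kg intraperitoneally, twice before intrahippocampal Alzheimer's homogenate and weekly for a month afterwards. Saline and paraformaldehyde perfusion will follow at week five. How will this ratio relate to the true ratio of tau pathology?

The stained-area ratio will reflect the pathology ratio provided that AT8 detects a given lesion equally well in both arms. The main question is therefore whether antibody D, still present at perfusion, could occupy tau and block AT8, making treatment look protective.

That would require it both to obstruct the AT8 site and to coat much of the tau being scored. Its epitope begins thirty residues beyond pThr205, so the sites do not overlap. In addition, brain antibody concentrations are only roughly 0.1% of those in plasma, and that antibody is largely extracellular, whereas the scored tau lies mainly inside neuronal cell bodies and processes. Saline perfusion removes circulating antibody, and fixation immobilises the remainder before sectioning exposes cell interiors. Appreciable masking is therefore unlikely.

The biotinylated primary needs no anti-mouse secondary, so retained treatment antibody will not itself generate staining. Both arms receive the same homogenate, little of which should remain detectable after a month, and they share the same injection injury and transgene background. Blind scoring with a common threshold keeps the measurement comparable.

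The ratio will be read as a fair estimate, within its confidence interval, of the true ratio of hippocampal AT8-positive tau pathology. A value of 0.6, for example, will mean about 40% less pathology by area with antibody D.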